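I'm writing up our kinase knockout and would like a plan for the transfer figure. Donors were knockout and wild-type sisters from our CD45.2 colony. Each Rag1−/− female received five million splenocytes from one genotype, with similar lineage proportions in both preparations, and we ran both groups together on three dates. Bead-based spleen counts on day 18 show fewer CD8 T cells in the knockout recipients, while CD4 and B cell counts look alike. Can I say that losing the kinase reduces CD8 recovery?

A rushed verdict might dismiss this as a congenic artifact and discard a valid comparison. That concern belongs to mixtures of CD45.1 and CD45.2 donors in CD45.2 Rag1−/− hosts. There, CD45.1 CD8 cells can lead by two- to tenfold without any knockout, even though CD4 and B cells remain balanced. Your donors are sisters with the same marker, so no congenic difference travels with genotype. The wild-type recipients already provide the proper reference.

Go ahead with the ordinary analysis.

1. Divide each recipient's recovered count for each lineage by the number of that lineage injected, and take log2.
2. Compare the genotypes in a linear model with transfer date as a block.
3. Plot the individual mice, and give each lineage's fold difference with its confidence interval.

If the CD8 interval lies below one, you can say that kinase loss in the donor cells reduces splenic CD8 recovery. Describe unchanged lineages as showing no detectable effect. Saying whether the CD8 cells divide less or die more would take direct measurements of both.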